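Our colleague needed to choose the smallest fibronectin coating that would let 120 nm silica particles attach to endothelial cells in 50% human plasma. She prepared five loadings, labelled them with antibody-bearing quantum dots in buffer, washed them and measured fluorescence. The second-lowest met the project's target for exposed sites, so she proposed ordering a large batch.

Repeat the labelling in fibronectin-depleted 50% plasma before ordering. Even intact coatings may yield only 5–20% of their buffer fluorescence, so her choice could fall far short. Evidence across proteins is sparse, so test each loading.

Compare unwashed titration plateaus by cytometry, at one concentration high enough that each event contains many particles. Confirm depletion. Plasma-treated particles, washed and stained in buffer, should recover signal if epitopes remain. Prestained, washed particles should stay bright in plasma if detection is unaffected. Passing both indicates blocked access. Cell attachment still needs its own test.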